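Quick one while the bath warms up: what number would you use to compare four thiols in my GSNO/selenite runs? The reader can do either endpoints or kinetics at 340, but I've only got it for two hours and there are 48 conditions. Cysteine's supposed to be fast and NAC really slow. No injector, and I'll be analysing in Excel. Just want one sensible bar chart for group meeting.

I'd plot the time to lose half the GSNO, using kinetics. With around 10 µM selenite or more, absorbance can rebound as secondary products form, so an endpoint can make a finished cysteine run look half done.

Pilot cysteine and NAC first, lowering selenite if cysteine is too fast to catch. Then start duplicate wells with a multichannel, four columns at a time so delays match, and read at 340 nm every 30 seconds for 20 minutes.

In Excel, use 100*(1-At/A0) on blanked readings, taking A0 from matched wells with GSNO but no thiol. Find when it first reaches 50%, timed from mixing. Check that each thiol causes little loss without selenite. If absorbance rebounds before halfway, repeat with less selenite.

Show one bar per thiol at the same concentrations, with the replicate points overlaid. Label any that fall outside your window "before first read" or "over 20 min".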